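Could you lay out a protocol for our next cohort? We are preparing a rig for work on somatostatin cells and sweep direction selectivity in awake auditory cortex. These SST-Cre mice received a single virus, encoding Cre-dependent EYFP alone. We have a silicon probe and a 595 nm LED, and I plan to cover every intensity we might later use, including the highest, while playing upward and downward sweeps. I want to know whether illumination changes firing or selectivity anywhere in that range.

Your full series is appropriate. The reason to stop early in some experiments is that strongly silencing interneurons can destabilize awake cortex and leave it bursty, compromising later trials with or without light. That risk is unquantified and varies between labs, so check for it when you move to opsin-expressing mice. This cohort expresses only EYFP, which gives the light no pump or channel through which to silence the cells. You are measuring the effects of light itself, and you need the top of the range to do so.

1. Measure the LED output and spot area, and express each setting in mW/mm² at the brain surface.
2. Use the fiber position, shielding, and masking light planned for the main experiment.
3. Let the probe settle, and record spontaneous activity and sweep responses as an ordinary stability reference.
4. Present every intensity without sound. Inspect the traces at light onset and offset for photoelectric artifacts that could be counted as spikes.
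5. Play both sweep directions, shuffling intensities among unlit trials. Match the intended timing, for example from 500 ms before the sound to 300 ms after it ends, and allow time for cooling between trials.
6. For each condition, subtract its own baseline from the 200 ms before sound onset, and set negative responses to zero. Calculate |U − D|/(U + D), where U and D are the upward and downward responses. The index is undefined if both are zero.
7. Plot the lit minus unlit differences in firing and selectivity against intensity, with confidence intervals that account for units sharing a mouse.
8. Repeat the reference recording to check for drift.

If firing changes at higher settings, investigate heating or the mouse seeing the light. If the differences remain near zero with narrow intervals, you can conclude that illumination alone has little effect over this range.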